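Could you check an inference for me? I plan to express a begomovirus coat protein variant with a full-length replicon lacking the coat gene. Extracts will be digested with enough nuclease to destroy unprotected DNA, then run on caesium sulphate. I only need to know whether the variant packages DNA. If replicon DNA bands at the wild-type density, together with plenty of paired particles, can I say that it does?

Most people would ask about DNA stuck to the outside of the particles, but your digestion deals with that.

The subtler issue is that you are recognising particles by their form, which different structures can share. With full-length DNA, pairs may be fused geminates or just two adjacent isometric shells, and both band alike. That misleads anyone who takes pairs as proof of an intact geminate interface, a claim that needs straight, full-width junctions.

Your digestion may split such doubles into singles by cutting the DNA that probably links them, but some could remain. However, they package DNA too, so your answer would be the same even if every pair were one. Run the experiment as planned. If protected replicon DNA bands with the particles, you can conclude that the variant encapsidates it.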